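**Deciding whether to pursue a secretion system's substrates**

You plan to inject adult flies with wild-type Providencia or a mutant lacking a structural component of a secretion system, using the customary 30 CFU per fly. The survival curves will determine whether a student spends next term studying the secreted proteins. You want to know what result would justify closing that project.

**Problem:** Overlap at a fully lethal dose could close the project prematurely. For one Providencia alcalifaciens strain in male Drosophila melanogaster at 25°C, a mutant can look normal at about 30 CFU while killing fewer flies than wild type, and later, at about 10. Seeing another mutant's delay at 30 CFU offers no protection against this.

**Cause:** The larger dose may saturate the assay, although that has not been demonstrated.

**Procedure:** Add a dose at which a few flies survive wild type, starting near 10 CFU and going lower if all die. Inject both strains on one day and plate the inocula to confirm matching viable counts. Use upwards of 50 flies per group, plus buffer controls. Score survival every 2–6 hours for roughly four days and compare by log-rank test. Repeat any difference confined to the lower dose, and discount it if it disappears with matched counts.

**Decision:** Pursue the substrates if the defect persists and complementation repairs it. If both doses give overlapping curves, record no detected difference in that range and give the student another project.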